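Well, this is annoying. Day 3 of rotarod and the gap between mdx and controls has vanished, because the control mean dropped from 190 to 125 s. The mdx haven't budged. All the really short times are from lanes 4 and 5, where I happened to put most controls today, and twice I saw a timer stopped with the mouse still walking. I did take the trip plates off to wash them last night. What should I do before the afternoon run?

Check the trip plates in lanes 4 and 5 before running any more mice. A timer stopping with the mouse still walking is a false trigger, most likely from a plate reseated badly after washing, or otherwise from moisture in the sensor.

- With the unit unplugged, remove the plates, dry them and the sensors, and refit them. Check for swapped or reversed plates, and compare their travel with lanes 1 to 3.
- Run the empty rod through a full ramp, tapping the bench lightly. No timer should stop. Then drop a mouse-weight object on each plate to confirm it stops only its own timer.
- If a lane still misbehaves, swap its plate with a good one to see whether the fault follows the plate. Failing a quick fix, use lanes 1 to 3 or time by hand.
- Balance genotypes across lanes, rotate them between trials, and film the run with the timers visible.

Exclude all of this morning's lane 4 and 5 readings, whatever the genotype or latency, and log why. Don't add makeup trials for only those mice, as that gives the controls extra practice and fatigue. Days 1 and 2 predate the wash and should be fine, and I'd expect the controls to be back near 190 s this afternoon.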